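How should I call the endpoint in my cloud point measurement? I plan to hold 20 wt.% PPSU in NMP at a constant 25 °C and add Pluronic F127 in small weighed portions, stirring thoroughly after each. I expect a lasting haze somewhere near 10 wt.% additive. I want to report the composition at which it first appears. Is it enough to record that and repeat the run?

The usual approach is to take lasting haze at face value, which misleads when a hot-prepared casting batch is discarded although chilling to about −16 °C and returning to room temperature would clear it. You, however, are locating the onset of haze at a fixed 25 °C. That haze is your endpoint, and chilling would change the thermal history and could erase it. Keep moisture out, let each portion dissolve, and record the first composition that stays hazy, calculated from the total masses. Repeat the run and report that value without chilling.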